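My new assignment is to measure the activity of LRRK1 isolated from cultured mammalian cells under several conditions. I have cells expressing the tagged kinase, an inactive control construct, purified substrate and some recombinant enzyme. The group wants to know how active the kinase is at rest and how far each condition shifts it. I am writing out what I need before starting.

What matters most is how I open the cells. Borrowing 1% Triton X-100 from LRRK2 protocols would give me a normal yield of poorly active LRRK1, which I might mistake for a low resting state. With 0.3% CHAPS or 1% digitonin, the yield is similar and activity is nearer the recombinant level. Price favours CHAPS.

1. I make up 0.3% (w/v) CHAPS in 50 mM HEPES pH 7.4 with 150 mM NaCl, 270 mM sucrose, 50 mM NaF, 10 mM β-glycerophosphate and 5 mM sodium pyrophosphate. EDTA-free protease inhibitors, 1 mM sodium orthovanadate and 1 µg/mL microcystin-LR go in fresh.
2. For a positive control, I withdraw serum overnight and give 160 nM PMA for 30 minutes, expecting about sevenfold activation.
3. I extract on ice for 10–20 minutes, starting with 0.5 mL per 10 cm dish, and clear at 11,000–21,000 × g for 10 minutes at 4 °C.
4. With a GFP tag, I bind 1 mg of lysate to 10 µL of nanobody beads in the cold for two hours.
5. Still avoiding Triton, I rinse twice with HEPES buffer containing 500 mM NaCl, once at 150 mM NaCl and once with kinase buffer.
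6. I run 30-minute reactions at 30 °C containing 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate.
7. I blot, divide Rab7A phospho-Ser72 by total Rab7A, and divide again by the LRRK1 signal. The inactive construct defines background.

The Triton penalty is only thinly documented, so my first run will put matched cells through each detergent alongside the recombinant enzyme. Good recovery with weak activity should make me question the buffer first.

Simple blots of cellular phospho-Rab7A can still use Triton. CHAPS and digitonin roughly halve the extraction of both total and phosphorylated Rab7A, which rules out comparing raw intensities across detergents.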